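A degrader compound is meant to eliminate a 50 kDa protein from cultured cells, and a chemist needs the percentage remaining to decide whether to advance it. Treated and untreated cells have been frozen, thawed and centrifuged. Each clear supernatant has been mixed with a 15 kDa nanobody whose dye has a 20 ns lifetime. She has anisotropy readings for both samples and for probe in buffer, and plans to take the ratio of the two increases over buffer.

Anisotropy arises from tumbling: r = 0.4/(1 + 20/θ), with rotational correlation time θ in nanoseconds. Free probe (θ ≈ 9) gives 0.12, and complex (θ ≈ 39) gives 0.26. Soluble DNA and RNA survive centrifugation and can slow tumbling. If free θ rises by half, r becomes 0.16, so even complete degradation leaves a signal of a quarter of the window. Her ratio would overstate what remains.

She should therefore digest both lysates with Benzonase and 5 mM MgCl2 until an irrelevant nanobody's reading plateaus, subtract that reading, and compare concentrations calibrated in digested knockout lysate.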